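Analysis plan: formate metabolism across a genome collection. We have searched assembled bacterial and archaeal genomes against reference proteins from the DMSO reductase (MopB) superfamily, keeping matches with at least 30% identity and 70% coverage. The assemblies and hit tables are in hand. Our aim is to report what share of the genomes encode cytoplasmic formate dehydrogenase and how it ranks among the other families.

The usual approach assigns each hit to its best-matching family, which can count many copies of the complex I subunit Nqo3/NuoG as formate dehydrogenase. This happens even with Nqo3 among the references. The proteins share a fold and iron-sulfur domains, and the metal ligand missing from Nqo3 barely affects the score.

We will therefore inspect that ligand in every hit, however strong.

1. We will translate full genes from the assemblies, preserving selenocysteine codons that annotation may have read as stops.
2. We will align all candidates with catalytic and cofactor-less references, using a known structure to distinguish the metal-ligand column from the iron-sulfur cysteines.
3. Sequences with cysteine or selenocysteine there will be retained, well-aligned sequences without either excluded, and fragments or ambiguous cases marked unresolved.
4. We will check these calls against a tree and neighboring genes.

Prevalence will equal genomes with a retained sequence divided by genomes surveyed. We will report it with and without unresolved candidates, state the fraction of hits excluded, and rerank the families. The ligand alone does not prove activity.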